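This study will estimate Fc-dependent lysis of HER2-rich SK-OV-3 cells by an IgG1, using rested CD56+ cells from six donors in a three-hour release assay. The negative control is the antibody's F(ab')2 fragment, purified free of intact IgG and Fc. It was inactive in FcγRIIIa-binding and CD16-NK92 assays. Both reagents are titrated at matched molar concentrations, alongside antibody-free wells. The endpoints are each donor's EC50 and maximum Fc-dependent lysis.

**Rationale.** Primary CD56+ cells can kill through Fc interactions too weak to register in binding or NK92 assays. This makes deglycosylated IgG, which retains its Fc, an unsafe baseline unless checked. Our control has no Fc, so ordinary control subtraction is appropriate.

**Analysis.** We will calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release) and subtract the matched F(ab')2 value at each concentration. We will fit a four-parameter logistic curve for each donor, then summarise log EC50 and maximum lysis across donors with confidence intervals.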